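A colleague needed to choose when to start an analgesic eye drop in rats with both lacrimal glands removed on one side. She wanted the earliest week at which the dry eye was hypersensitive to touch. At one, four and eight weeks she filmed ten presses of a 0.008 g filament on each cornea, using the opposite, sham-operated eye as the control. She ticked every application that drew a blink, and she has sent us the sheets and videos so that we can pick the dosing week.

Most people would take the first week in which the dry eye has more ticks than the sham eye. That could mean dosing an eye whose response to pressure is reduced. A week after excision, rats can blink less while the filament presses, yet often blink as it lifts. A tick for any blink makes this look like hypersensitivity.

She should rescore the videos before choosing.

1. Mark the frames where the tip meets and leaves the cornea. A fixed interval from contact will catch different events as the hold varies.
2. Count a closure starting between those frames as a pressure blink, even if it knocks the filament away.
3. Count a new closure just after removal as a release blink. Half a second is an untested starting window, to be settled on blinded clips so that it rarely catches spontaneous blinks.
4. Label each application pressure only, release only, both, or neither.
5. For N valid applications per eye, calculate sensitivity as 100 × (pressure only + both) / N and the release-only score as 100 × release only / N. Report these and their sum for each week tested.
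6. Check that sham eyes respond to about half the presses, and compare responses with equally long untouched periods, since dry eyes blink more anyway.

She should choose the earliest week in which the pressure score convincingly exceeds sham. If it falls while the sum rises, that week shows reduced pressure responses with increased release blinking. Nobody knows what causes release blinks, so she cannot assume they are pain for the drop to treat.

Evidence for the early reversal is limited, and her own footage will show whether it applies. Epithelial nerve density would be a useful comparison, although the link to nerve loss is only correlational.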